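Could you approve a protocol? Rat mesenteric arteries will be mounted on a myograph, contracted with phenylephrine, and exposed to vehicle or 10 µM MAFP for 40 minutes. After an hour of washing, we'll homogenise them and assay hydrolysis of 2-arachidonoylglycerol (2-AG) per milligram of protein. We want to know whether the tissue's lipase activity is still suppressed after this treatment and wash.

A heavy dose of blocker in living tissue always raises the possibility of a second action, and a second action distorts conclusions if it feeds into the quantity being interpreted. MAFP is a candidate, since above 30 nM it reportedly relaxes these arteries, for reasons unknown. Someone scoring relaxation to 2-AG could count that as potentiation, and should use 30 nM for 40 minutes instead.

Your segments may well slacken too. However, your answer comes from an enzyme assay made afterwards, and no tension value enters it. Hydrolysis will either remain below the vehicle level or it won't, whatever the force trace did meanwhile. Go ahead with 10 µM, wash for the hour, and compare activity per milligram as you proposed.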